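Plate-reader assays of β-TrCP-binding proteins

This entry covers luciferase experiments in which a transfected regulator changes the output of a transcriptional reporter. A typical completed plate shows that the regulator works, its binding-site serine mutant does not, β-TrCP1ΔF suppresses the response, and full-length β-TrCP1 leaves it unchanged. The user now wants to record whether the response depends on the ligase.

Recording "ligase-dependent" would overstate this plate. Mutation and ΔF obstruct one site, whatever the full-length control shows.

1. Record "motif-dependent," because other partners may also be excluded.
2. Assay wild type and mutant in β-TrCP1/2 double knockouts, with and without add-back, because deletion leaves the site accessible.
3. Normalize to each background's regulator-free wells, because baselines move.
4. Assign ligase dependence if wild type falls to mutant level and add-back rescues it.
5. Never infer independence from surviving siRNA, because some ligase remains.
6. Check every cell line, because the underlying HIV-1 Vpu evidence is mixed.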